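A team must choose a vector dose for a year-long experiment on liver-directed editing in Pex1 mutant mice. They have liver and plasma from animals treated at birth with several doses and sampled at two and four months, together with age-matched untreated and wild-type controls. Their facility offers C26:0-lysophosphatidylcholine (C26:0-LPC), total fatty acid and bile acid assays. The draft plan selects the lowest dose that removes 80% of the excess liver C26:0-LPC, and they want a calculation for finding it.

A lipid measurement arises from whichever molecules the preparation allows the instrument to count. The LPC assay counts one intact species, L. Total fatty acid analysis hydrolyzes the sample and counts T = L + B, where B is all other C26:0.

For any pool, define fractional rescue as R = (untreated − treated) / (untreated − wild type). Let w be LPC's share of the excess C26:0 in untreated liver. Because amounts add,

R(T) = w × R(L) + (1 − w) × R(B).

LPC is a minor species, so w is small. If B normalizes and L does not move, R(T) = 1 − w. Nearly complete rescue of the total is therefore compatible with no rescue of LPC.

Nor must L follow B. In a simple steady state, each pool equals its supply rate divided by its removal rate constant. For LPC, these involve phospholipid synthesis, remodeling, lysophospholipases, biliary clearance and possibly uncorrected tissues. Which matters most is unknown, but expect R(L) near zero in liver and plasma through four months, even at high doses. The draft rule would reject effective doses and encourage needless escalation.

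The selection should instead proceed as follows.

1. Measure hepatic total C26:0, phytanic acid and C27 bile acid intermediates, which should respond to liver correction.
2. For each marker that separates the controls, calculate R at every dose and age. Bootstrap animals for confidence intervals.
3. Compare ages, because partial rescue at a low dose can become nearly complete as editing accumulates.
4. Choose the lowest dose whose responsive markers reach R = 0.8 at four months, preferably with lower confidence limits above that value.
5. Confirm the choice with editing, ABCD3 and histology.

These expectations rest on one mouse model over about four months. Keep measuring C26:0-LPC throughout the year, since its persistence is not known to be either permanent or harmless.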